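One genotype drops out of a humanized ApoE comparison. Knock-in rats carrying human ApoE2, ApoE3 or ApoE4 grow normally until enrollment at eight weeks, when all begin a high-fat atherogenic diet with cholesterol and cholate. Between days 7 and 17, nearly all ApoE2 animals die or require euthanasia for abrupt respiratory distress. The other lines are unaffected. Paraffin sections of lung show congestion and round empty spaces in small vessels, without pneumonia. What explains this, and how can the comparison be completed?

The likeliest explanation is pulmonary lipid embolism from extreme diet-induced hyperlipidemia. ApoE2 binds the LDL receptor very poorly, so remnants accumulate, while cholate increases cholesterol absorption and suppresses its conversion to bile acids. A diet with about 21% fat, 1.25% cholesterol and 0.5% cholate can therefore kill ApoE2 rats, while ApoE3 and ApoE4 animals clear the load. The round spaces are probably where lipid plugged vessels before paraffin processing dissolved it.

This may not happen in every colony, so verify it in yours. The quickest check is to spin blood from an affected rat, look for creamy plasma, and measure triglycerides and cholesterol after dilution. Confirm with Oil Red O on frozen lung, using the other lines as controls. Leftover formalin-fixed tissue works if it has never been in alcohol. Intravascular lipid separates embolism from air or processing artifact. If staining is negative, look for fibrin thrombi and examine the heart. Check liver and pancreas either way, since cholate injury or pancreatitis could contribute.

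Return surviving ApoE2 rats to chow now and review the deaths with your veterinarian. Then pilot three or four ApoE2 rats per diet on chow and on a cholate-free diet with roughly 10% fat and 0.15% cholesterol by weight. Raise the fat only if lipids plateau, because fat itself may be the culprit, and neither removing cholate nor gradual introduction assures safety. Follow them for at least four weeks at full strength, with lipids twice weekly and checks twice daily. Set a cautious threshold for stepping back, such as triglycerides passing 1,000 to 1,500 mg/dL and still rising, since breathing signs come too late and require euthanasia. Edema or emboli in any casualty disqualify the diet.

Restart all three genotypes together, using new age-matched animals on whichever diet ApoE2 tolerates, and allow longer for lesions. If that is only chow, it is still a valid comparison, although ApoE3 and ApoE4 may develop little plaque. To compare isoforms at similar cholesterol exposure, add a separate arm with diets adjusted by genotype.

The current ApoE3 and ApoE4 groups can finish as a two-way comparison. Report the ApoE2 deaths as a result, and don't treat the few survivors as representative.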